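Pelleting culture fluid is meant to show whether the protein Gag forms non-infectious virus-like particles. Yet a mutant that makes no recognisable particles can give a strong band, probably because its Gag sediments on membrane fragments.

Plant engineers follow the addition of fucose to sugar chains by the lost binding of a lectin, a sugar-recognising protein. Chains lacking the lectin's target sugar also fail to bind, so conversion is overstated. Both methods credit one component with a total that has several sources.

**Exercise.**

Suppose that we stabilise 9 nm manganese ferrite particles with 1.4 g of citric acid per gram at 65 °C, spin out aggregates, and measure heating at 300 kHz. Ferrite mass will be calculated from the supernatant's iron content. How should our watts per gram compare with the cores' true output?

**Solution.** A count of all the iron is standing in for working particles, so any other form inflates it. Warm citric acid etches iron oxide into complexes and tiny fragments, which barely heat. Like stray Gag or the wrong sugar chains, these still register. Because the inflated mass is the divisor, expect a low result that makes good cores look poor. About twofold is typical for iron oxide, but for this ferrite the loss is only a suspicion.

To settle it, record the frozen fluid's moment up to 5 T, subtract water and holder, and extrapolate the high-field line to zero field. Divide that intercept by the specific magnetization of bare manganese ferrite cores of the treated size. Normalize heating to this magnetic mass, keeping the iron assay as a cross-check.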